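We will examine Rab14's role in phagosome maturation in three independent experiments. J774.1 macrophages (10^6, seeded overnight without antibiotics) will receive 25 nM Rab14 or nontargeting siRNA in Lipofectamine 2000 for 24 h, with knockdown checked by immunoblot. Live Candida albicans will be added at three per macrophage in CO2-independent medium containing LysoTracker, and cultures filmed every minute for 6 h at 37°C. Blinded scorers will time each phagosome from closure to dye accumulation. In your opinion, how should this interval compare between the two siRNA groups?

LysoTracker accumulates once proton pumps have made a phagosome moderately acidic, usually within minutes of closure and before extensive lysosome fusion. Transfection could change how quickly macrophages reach or engulf yeast, but both groups are transfected, and each phagosome's clock starts at closure. Slower uptake would therefore shift when an interval begins without being counted in it.

Rab14 is associated mainly with endosomal traffic and subsequent fusion events, and partial depletion should leave enough pump delivery to cross the dye's threshold. I would expect similar intervals in the two groups, although a small delay is possible. That result would indicate preserved initial acidification, leaving room for a role in later maturation.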